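A control that has some of the treatment's effect makes that treatment look weaker than it is.

Antiviral coatings are often scored against uncoated steel. Over long wet exposures, bare steel can itself remove much of the recoverable virus, leaving an active coating little to improve on. An inert plastic surface exposes the problem.

Proteins are often tested for bursting red cells against buffer alone. Buffer wells can lyse appreciably, while added protein protects cells, probably by coating surfaces. Subtracting the buffer value then hides weak activity, which is why albumin makes a better zero.

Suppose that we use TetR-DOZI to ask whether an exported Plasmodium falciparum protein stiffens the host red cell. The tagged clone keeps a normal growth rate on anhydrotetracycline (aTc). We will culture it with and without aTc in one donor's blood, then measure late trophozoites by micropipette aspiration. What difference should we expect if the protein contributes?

Here the supplemented clone is the trusted background, as steel and buffer were. If it already stiffens cells poorly, withdrawal will soften them less than expected, perhaps undetectably, and we could miss a real contributor. Unlike the haemolysis case, no substitute additive supplies the right baseline. We need parasites with an untouched gene.

A TetR-DOZI line can grow well on aTc while functionally impaired, probably because expression is not fully rescued. This rests on limited transport evidence, so check whether it applies to stiffness:

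1. Culture the unmodified parent and the clone in the same blood, each with and without aTc.
2. Measure absolute stiffness at matched stages, and compare both clone arms with the parent before taking their ratio.
3. If the supplemented clone matches the parent, use the usual two-arm comparison.
4. If both arms are equally soft relative to the parent, record an impaired line. Do not conclude that normal protein levels are unnecessary.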